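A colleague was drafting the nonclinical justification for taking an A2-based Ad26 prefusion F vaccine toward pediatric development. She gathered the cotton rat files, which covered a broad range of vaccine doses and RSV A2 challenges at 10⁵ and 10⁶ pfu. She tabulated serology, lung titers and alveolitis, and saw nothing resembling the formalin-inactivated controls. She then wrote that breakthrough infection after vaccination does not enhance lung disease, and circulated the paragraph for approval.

Withhold that claim until it rests on seropositive animals with culturable lung virus. Count them, and expect almost none: matched protection holds at either inoculum, and the higher one tends to add background alveolitis.

Request a study combining RSV B Wash 18537 at 10⁵ pfu with marginal doses of 2×10⁵ to 6×10⁵ viral particles. Both changes matter, because higher doses cross-protect. Pilot the lot first, as evidence for this window is limited. Base the paragraph on the seropositive, infected subgroup against the controls, and state that infant risk remains possible.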